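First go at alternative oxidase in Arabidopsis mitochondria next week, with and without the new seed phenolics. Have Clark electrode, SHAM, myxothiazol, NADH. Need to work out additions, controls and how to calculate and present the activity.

I'll measure AOX capacity as myxothiazol-resistant, SHAM-sensitive oxygen uptake. I also need DTT and pyruvate to activate it, plus dithionite for the electrode zero.

1. I'll calibrate at 25°C (air saturation is about 250 µM oxygen) and use 1 mL of 0.3 M sucrose, 10 mM TES, 5 mM potassium phosphate, 10 mM NaCl, 2 mM magnesium sulfate and 0.1% BSA, pH 7.2.
2. To 100 to 200 µg of fresh mitochondria, I'll add 1 mM NADH, 0.5 mM ADP and 0.1 mM calcium, which external NADH oxidation needs.
3. Next come 2 to 5 µM myxothiazol, then 2 mM DTT and 5 mM pyruvate.
4. Once the slope is steady, I'll add phenolic or solvent, record for two minutes and finish with 1 to 2 mM SHAM.

My controls are matched solvent, phenolics with NADH and DTT but no mitochondria (to catch autoxidation), and phenolics without myxothiazol but with SHAM (to check upstream and cytochrome pathway effects). BSA binds phenolics, so I'll check one dose without it. Ethanol rinses between runs will limit myxothiazol carryover.

Capacity is the rate before SHAM minus the rate after, divided by protein, in nmol oxygen per minute per mg. I'll show one annotated trace and dose responses from at least three independent preparations, plotting both rates beside their difference, since redox-active phenolics might change the background. Compared with solvent, a lower total with a stable SHAM-resistant rate supports inhibition. If the total holds while the resistant rate rises, I'll suspect a side reaction and check independently before claiming inhibition. If rates are low, I'll double the protein and add 10 mM succinate with 0.1 mM ATP.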